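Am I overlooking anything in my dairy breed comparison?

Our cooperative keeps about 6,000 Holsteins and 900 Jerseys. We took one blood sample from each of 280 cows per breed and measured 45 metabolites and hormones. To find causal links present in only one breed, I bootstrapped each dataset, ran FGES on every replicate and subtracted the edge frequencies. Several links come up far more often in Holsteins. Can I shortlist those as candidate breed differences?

Best answer: You can. What I would check first is whether the Holstein network was learned from more animals. When that happens, a faint link present in both breeds may be recovered only in the better-sampled one. Lopsided datasets also call for separate handling of the two directions, with full-size bootstraps for links peculiar to the large set, and size-matched subsamples of the large set for links peculiar to the small one.

Your herds differ in size, but you bled 280 cows of each breed, and those are the only animals FGES sees. Sample count therefore cannot explain the higher Holstein frequencies.

Keep your analysis as it stands, with every replicate drawing 280 cows with replacement. Holstein frequency minus Jersey frequency puts Holstein candidates at the top and Jersey candidates at the bottom. Trimming either dataset would just discard information.

Candidate is the right word, since a frequency gap is not a significance test. To decide how far down the list to go, run the pipeline on simulated networks whose differences you know.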